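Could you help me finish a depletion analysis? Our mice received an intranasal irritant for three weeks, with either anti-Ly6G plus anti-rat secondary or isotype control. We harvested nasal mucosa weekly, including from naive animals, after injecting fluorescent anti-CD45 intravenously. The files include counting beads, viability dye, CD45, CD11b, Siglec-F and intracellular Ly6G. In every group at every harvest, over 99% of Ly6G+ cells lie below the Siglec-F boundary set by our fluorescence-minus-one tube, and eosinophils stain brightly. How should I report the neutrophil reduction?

Compare the total number of nasal neutrophils in treated mice with that in challenged isotype controls harvested on the same day. One depletion figure per week is the right summary for your experiment.

A total becomes misleading when the nose holds substantial numbers of both Siglec-F+ and Siglec-F− neutrophils. Over weeks, these antibodies can suppress the positive cells more reliably, and the sum conceals which population went. Evidence for that is limited and varies between laboratories, so each model needs a look at its own controls. Yours contain almost no Siglec-F+ neutrophils at any harvest, and the bright eosinophils show that the stain worked. Splitting would simply reproduce your total.

1. Select live, single CD45+ cells and exclude those carrying the intravenous label, since they were inside blood vessels.
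2. Gate neutrophils as CD11b+ and intracellular Ly6G+. Your intracellular stain is appropriate because the injected antibody masks surface Ly6G. Leave out the eosinophils, which are Siglec-F+ Ly6G−.
3. Convert events to cells per nose. Multiply neutrophil events by beads added divided by beads acquired, then divide by the fraction of the tissue suspension you stained.
4. For each week, calculate percentage depletion as 100 × (1 − mean treated count / mean isotype count).
5. Obtain a 95% confidence interval, for example by resampling mice within each group and recalculating the percentage.
6. Plot each animal's count and its neutrophil percentage among leukocytes, with naive mice as the baseline. Apply your planned success threshold at each harvest.

Add a sentence to your methods stating that Siglec-F+ neutrophils were negligible throughout. You can then interpret your outcomes in the usual way, according to how far total neutrophils fell and how long they stayed down.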